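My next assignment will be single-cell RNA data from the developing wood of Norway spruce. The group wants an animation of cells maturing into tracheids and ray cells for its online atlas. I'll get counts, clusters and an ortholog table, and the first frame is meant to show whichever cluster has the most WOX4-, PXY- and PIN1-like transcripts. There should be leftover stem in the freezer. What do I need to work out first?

Everything hangs on that first frame, because the animation will look just as smooth played backward. In poplar, those markers can put the "origin" label on ray parenchyma. Labs don't agree about it, and conifers are an open question, so I'll inspect the spruce cluster myself.

I'll use the ortholog table to assemble photosynthesis and meristem-initiation gene sets, add ANT, and score every cluster. If my opening cluster stands out only for photosynthesis, I'll call it putative ray and look for another beginning. If meristem genes are strong and photosynthesis is weak, it stays a candidate, ANT or no ANT. Anything murkier gets subclustered, with direction postponed until we have references that take in the cambium.

The frozen stem could help too. I'll ask about microdissecting rays and tracheids, since spruce lacks vessels, and see whether whole-transcriptome correlations and shared upregulated genes point to the same names.

For now, I'll build a still map, and animate only the branches whose starting cells pass the check.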